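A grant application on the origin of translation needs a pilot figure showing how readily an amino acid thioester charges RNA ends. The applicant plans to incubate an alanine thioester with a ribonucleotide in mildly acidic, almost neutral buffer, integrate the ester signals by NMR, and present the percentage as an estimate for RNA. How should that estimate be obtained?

A quick figure from the nucleotide would make RNA look much less reactive than it is. The better choice follows from how the figure arises.

First, the measured fraction is ester divided by total acceptor, so it transfers to RNA only if the two diols react similarly.

Second, a 5′-nucleotide carries a phosphate monoester, whereas RNA's last residue is attached through a diester. With alanine ethyl thioester at pH 6.5, only the monoester strongly depresses the yield, in all likelihood through its extra charge making the diol harder to deprotonate.

Third, omitting the phosphate gives diester-like reactivity, and the exposed 5′-hydroxyl takes up almost no alanine. The plain nucleoside is therefore the model.

Accordingly, incubate 20 mM adenosine with 200 mM free-amine thioester in 0.5–1 M MES, pH 6.5, for 18–24 hours at room temperature. Since different groups obtain different results, run 20 mM 5′-AMP and a short RNA duplex beside it, checking each pH.

If adenosine resembles the duplex in yield and reacts essentially at the diol, present its value with the duplex as support. If either condition fails, build the figure on duplex RNA.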